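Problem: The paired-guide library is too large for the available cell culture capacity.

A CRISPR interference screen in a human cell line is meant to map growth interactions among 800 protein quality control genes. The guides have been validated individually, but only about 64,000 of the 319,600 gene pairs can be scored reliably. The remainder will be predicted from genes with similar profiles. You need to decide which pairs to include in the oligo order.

A library cut down by picking pairs at random risks matching genes to the wrong neighbors and borrowing misleading scores. At 20% coverage, two genes would share only about 800 × 0.2² = 32 tested partners. Giving every gene equal representation does not raise that average.

Remedy: At 50% coverage or less, consider building the library around a randomly chosen reference panel. Pair every member with all other genes, including fellow members. A panel of m genes costs m(800 − m) + m(m − 1)/2 pairs, so 82 members use 62,197 and give all remaining genes the same 82 partners for comparison. Fill the roughly 1,800 spare slots with random pairs of nonmembers.

Verification: Keep those extra pairs out of neighbor searches and model features, then correlate their measured and predicted scores. Watch for poor predictions in genes unlike any panel member. Support for this design comes from yeast and is inconsistent across labs. Before ordering, repeatedly thin a comparable dense human map to 20% under both layouts, if one is available.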